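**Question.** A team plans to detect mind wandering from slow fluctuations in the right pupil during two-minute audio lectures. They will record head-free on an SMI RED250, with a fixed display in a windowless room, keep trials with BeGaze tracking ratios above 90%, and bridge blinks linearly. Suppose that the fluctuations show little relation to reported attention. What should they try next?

**Model answer.** Changing light is the obvious suspect, but the fixed display and windowless room make it unlikely. Less obviously, completeness is being judged by a program that decides for itself which absences matter. If it mistakes a failure for a natural pause, it certifies a record that isn't there.

Here, a slouching listener's lost signal may become one long "blink", and then a straight line. That erases fluctuations and could bury a real link with attention.

They should audit the retained trials. SMI's ratio leaves blinks unpenalised, apparently regardless of duration, so passing it ensures no minimum coverage. Using uninterpolated right-eye data, they should plot the fraction of samples with a positive diameter and no blink label against the ratio. Where these disagree, they should inspect both eyes, since long or one-eyed gaps suggest tracking loss. They should then exclude trials with low coverage or blinks beyond about five seconds, and repeat the analysis.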